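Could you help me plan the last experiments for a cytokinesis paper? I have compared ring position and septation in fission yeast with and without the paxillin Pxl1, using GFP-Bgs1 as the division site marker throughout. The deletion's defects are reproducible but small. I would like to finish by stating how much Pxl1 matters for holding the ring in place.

Make an untagged comparison your priority. GFP-Bgs1 partly corrects pxl1Δ sliding and septation, and reportedly benefits another ring mutant. Your control has no defect to correct, so the difference shrinks.

First, grow wild type and mutant, each with and without the tag. Next, stain with Calcofluor White, counting septated cells and septa over 10% of cell length off center. Then take your effect size from the untagged pair, using the tagged pair to gauge rescue.

If you must submit sooner, name the background and say that Pxl1 contributes, probably more than your measurements show.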